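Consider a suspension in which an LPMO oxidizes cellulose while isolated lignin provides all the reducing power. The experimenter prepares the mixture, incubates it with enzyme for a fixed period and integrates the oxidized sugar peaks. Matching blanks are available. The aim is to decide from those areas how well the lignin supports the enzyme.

Write the measured area as A = B + kP, where B is background, k is detector response and P is oxidized product.

Product formation requires electrons, apparently delivered by small phenolics that dissolve from lignin. If extraction were the only process, soaking before enzyme addition could only help or make no difference. However, the suspension can also change unfavorably. A warm day in buffer with cellulose can lower P without any separation, and which component changes is unsettled.

We therefore write P = P₀f, where P₀ is the yield from immediate assembly and f describes the effect of waiting. Then A − B = kP₀f. A single area cannot distinguish a weak donor from a harmful wait.

The remedy is to make f equal one by design. Keep lignin dry and unwashed, then combine it with cellulose, buffer and enzyme at once.

No general value of f is established, since evidence is scant and findings conflict. Measure your own in replicate, with identical times after enzyme addition:

f = (A − B) for held samples / (A − B) for fresh samples.

A hold is justified only if f is close to one or exceeds it.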